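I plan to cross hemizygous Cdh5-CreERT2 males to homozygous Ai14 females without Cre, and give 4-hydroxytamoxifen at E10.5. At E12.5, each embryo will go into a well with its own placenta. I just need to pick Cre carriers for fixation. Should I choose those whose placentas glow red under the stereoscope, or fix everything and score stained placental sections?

You'd be trusting one label in an organ where several lineages may share it. That causes trouble when the signal is credited to a particular cell type. With your pulse, tdTomato marks fetal endothelium and about 70% of blood progenitors, but also sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, though not MCT4-positive layer II. Someone measuring vessels could therefore include maternal blood spaces.

Your question, however, concerns which conceptus carries Cre. Trophoblast comes from the same fertilised egg as the embryo, and the mother has no Cre to activate her own reporter. Red trophoblast and red endothelium give you the same answer, so distinguishing them in sections would add nothing.

Use the stereoscope. Look at each placenta through the red filter, and fix the embryos from the wells that glow.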